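Can careful handling make an assay worse? Two things I've been reading suggest so.

For mapping chromosome contacts, thick sections of fixed tissue survive handling best, but the enzyme MboI cuts their DNA poorly. It possibly can't travel far through the crosslinked material, and thin sections work better.

In transporter studies, a reagent directed at an inward-facing site inhibits binding only partly when cells get too little detergent. The membrane is keeping it out, and further permeabilisation completes the inhibition.

Either way, the better-preserved sample under-responds.

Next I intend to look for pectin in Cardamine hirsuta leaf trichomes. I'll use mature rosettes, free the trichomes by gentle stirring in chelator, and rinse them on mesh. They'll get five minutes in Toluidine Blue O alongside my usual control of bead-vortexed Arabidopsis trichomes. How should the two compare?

Only my control gets roughed up, so it may offer easier entry, like the thin section or the detergent-treated cell. The Cardamine walls may keep dye from their own pectin. I suspect they'll look paler, which I could mistake for a species difference or extraction by chelator.

Arabidopsis itself stains in five minutes after vortexing but should get about an hour after stirring, probably because intact walls slow the dye. So I'll try waiting before opening anything. Since that timing may not transfer, I'll score Cardamine after 5, 30, 60 and 120 minutes in 0.01% dye in the dark, alongside a vortexed portion. I'll judge its pectin only once further incubation adds no positives.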